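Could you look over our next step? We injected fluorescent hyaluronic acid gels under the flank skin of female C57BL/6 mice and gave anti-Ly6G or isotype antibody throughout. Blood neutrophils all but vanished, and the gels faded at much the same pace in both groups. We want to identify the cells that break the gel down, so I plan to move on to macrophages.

Keep neutrophils on your list. The few that keep reaching a gel may supply enough oxidant, so your result leaves their role unresolved. First, implant gp91phox-deficient females, which lack the phagocyte oxidative burst, alongside background-matched controls. Next, irradiate normal mice, transplant stem cells, and implant gels. Count neutrophils in explants during any fluorescence plateau and as fading starts. If the deficient mice retain their gels, and breakdown in transplanted mice begins as neutrophils return, you have support for a key neutrophil role. Both tests affect other cells, so macrophages could still contribute.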